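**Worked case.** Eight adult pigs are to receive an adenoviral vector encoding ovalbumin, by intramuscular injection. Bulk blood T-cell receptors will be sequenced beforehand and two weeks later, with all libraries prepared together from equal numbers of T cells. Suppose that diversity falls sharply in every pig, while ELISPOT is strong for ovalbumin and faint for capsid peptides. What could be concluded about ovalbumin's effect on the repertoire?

A batch artefact is the first thought, but preparing the libraries together makes it unlikely. The weakness is that the samples differ by an entire preparation, while the conclusion concerns one property of it. Material can have effects simply by being introduced, and these get booked to the property under study. On peptide arrays, for instance, lost antibody staining is credited to an enzyme's removal of phosphate, yet a catalytically dead enzyme can also reduce staining, for unknown reasons.

Here the property is encoding ovalbumin, and the material includes every particle protein and any producer-cell residue. Diversity registers all expansions, whereas ELISPOT counts only cells making one cytokine against the peptides offered. Ovalbumin's contribution could therefore be greatly overstated.

In mice, empty lentiviral vector can lower diversity about tenfold, much as the vaccine does, despite an ELISPOT dominated by the antigen. For pigs given adenovirus this is a suspicion, to be settled by sequencing an empty-vector group matched for production, dose, route and schedule. At equal depth, compare each animal's log10(diversity after/diversity before) between groups. Examine clones above 1% and V/J usage too, as they may discriminate better. Without that group, conclude only that an ovalbumin response exists and that diversity fell after immunisation.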